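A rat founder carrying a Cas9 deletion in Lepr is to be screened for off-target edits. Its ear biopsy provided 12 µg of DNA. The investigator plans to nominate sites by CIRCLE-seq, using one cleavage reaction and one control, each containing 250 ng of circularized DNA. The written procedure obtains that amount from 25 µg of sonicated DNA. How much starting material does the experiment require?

Simple proportion gives 50 µg, but it treats 1% recovery as a constant. Recovery can change greatly with the way DNA is fragmented, and replacing sonication with enzymatic digestion may raise it severalfold. One untested explanation is that sonication damages ends. A fragment survives only if both ends receive adapters, so halving ligation efficiency quarters the yield, even when fragment size looks perfect.

The investigator should therefore change the fragmentation before taking another biopsy. A time course on spare, similarly extracted DNA establishes the digestion that gives 300 bp fragments. About 4 µg, in buffer free of inhibitory EDTA, is then digested and carried through the usual adapter ligation, exonuclease selection, circularization and removal of linear DNA. Recovery is the mass of circles divided by the starting mass, and the total requirement is 500 ng divided by recovery. The biopsy suffices if recovery is a little over 4%.

This measurement is essential because support for the improvement is narrow, and its size will vary between laboratories. Nominated sites still need amplicon sequencing against wild-type controls.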